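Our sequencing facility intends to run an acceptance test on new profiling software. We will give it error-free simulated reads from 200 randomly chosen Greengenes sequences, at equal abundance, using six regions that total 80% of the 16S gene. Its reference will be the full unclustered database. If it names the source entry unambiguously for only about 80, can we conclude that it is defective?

Miscalled bases would be the usual suspect, but your simulation contains none.

The test, though, demands a single answer from partial evidence, with a huge number of similar answers available. Whenever two answers imply identical evidence, no algorithm can choose between them. Greengenes entries that differ only outside your regions generate identical reads, so you would be blaming the software for missing information, and might reject a program that is performing perfectly.

Only about 40% of unclustered Greengenes sequences are unique over six such regions, and about 21% over V4. Eighty of 200 is thus what you should expect. Establish the ceiling for your own primers by extracting the sequenced bases from every database entry and grouping those that match throughout. Require the exact entry when a source is alone in its group, and the correct group otherwise. Then calculate precision and recall on those terms.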